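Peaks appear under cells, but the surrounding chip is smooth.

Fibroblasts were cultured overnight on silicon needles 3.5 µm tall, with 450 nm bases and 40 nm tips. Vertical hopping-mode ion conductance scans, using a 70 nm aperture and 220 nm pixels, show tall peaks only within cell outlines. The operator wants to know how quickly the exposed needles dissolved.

Reading flat areas as needle loss assumes that every surface stops the pipette. Nearly vertical walls block so little current that the setpoint may be reached only near the substrate. Covered needles probably show because membrane widens them.

Rescan with the pipette and hopping axis about 33° above the chip, so the aperture faces the walls more directly. Use hops exceeding height/sin 33°, here about 6.4 µm. Finer pixels cannot improve wall sensitivity. This behavior is only sparsely documented, so verify your settings on an intact array before concluding that anything dissolved.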